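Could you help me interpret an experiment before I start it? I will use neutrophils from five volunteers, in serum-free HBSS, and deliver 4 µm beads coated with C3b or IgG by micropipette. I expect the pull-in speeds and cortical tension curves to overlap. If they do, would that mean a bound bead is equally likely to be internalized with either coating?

Those curves come from beads that you place against a cell and that it then engulfs. Beads that merely stick contribute no pull-in speed, so overlap cannot establish equal odds. In suspension, neutrophils internalize most bound IgG beads but a smaller share of C3b beads, although your preparation could differ.

Prepare fluorescent oligonucleotide-tagged beads at equal opsonin densities and incubate them with suspended cells. On ice, treat half of each sample with complementary quencher and half with buffer, then run cytometry. Subtract background and divide the quenched mean by the unquenched mean. Base your claim on that internalized share, compared within each volunteer.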